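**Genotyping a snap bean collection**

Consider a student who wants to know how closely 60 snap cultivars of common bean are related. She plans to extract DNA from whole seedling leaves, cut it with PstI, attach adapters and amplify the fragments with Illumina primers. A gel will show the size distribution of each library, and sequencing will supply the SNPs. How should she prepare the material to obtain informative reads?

Whole leaves contribute mitochondrial DNA, which can generate a dominant band around 90 bp in these libraries. Handling it as dimer leaves the source untouched. Partial primer annealing is the probable, though unproven, explanation.

Two changes made together suppress the band. The student should wash ground tissue in buffer with 0.5% Triton X-100 to deplete organelle DNA, extracting the pellet after 10 minutes at 200 g. She should also anneal and extend at 72°C, with sufficiently long primers. After inspecting the libraries, she should gel-select 200 to 500 bp for sequencing.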